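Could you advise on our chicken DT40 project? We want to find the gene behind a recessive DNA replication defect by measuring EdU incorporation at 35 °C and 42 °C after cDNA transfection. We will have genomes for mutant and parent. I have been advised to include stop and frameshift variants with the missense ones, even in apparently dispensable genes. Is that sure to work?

Yes, it will stop you from discarding a causal truncation. Without it, such an allele never reaches your assay. It cannot promise that your mutant carries one. Temperature sensitivity from total gene loss is established for DIAPH3 in mouse FM3A cells, which gives no odds for chicken cells.

Collect both classes of variant, requiring that they be absent from the parent and leave no normal copy. Ignore dispensability at your usual culture temperature, and pick genes broadly connected with DNA replication. Measure EdU at 35 °C and 42 °C with each wild-type cDNA or empty vector. Expression without rescue sends a candidate down the list.

If rescue implicates a truncated gene, probe cool-grown mutant and parent with an antibody against the part preceding the break. An empty mutant lane suggests a null, while a shortened protein might be heat-labile. Next, make a parental knockout at 35 °C. If it is heat-sensitive and cDNA corrects it, accept loss as sufficient. Otherwise, follow up the fragment or a second mutation.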